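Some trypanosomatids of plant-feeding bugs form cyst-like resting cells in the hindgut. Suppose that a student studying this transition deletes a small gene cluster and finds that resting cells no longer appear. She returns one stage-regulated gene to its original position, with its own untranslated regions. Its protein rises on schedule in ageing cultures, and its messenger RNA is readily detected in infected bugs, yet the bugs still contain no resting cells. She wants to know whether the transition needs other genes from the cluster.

The answer depends on whether the restored gene makes protein inside the bug. Trypanosomatids regulate expression mainly after transcription, so RNA does not guarantee protein. Nor does a culture result necessarily carry over to the gut, even with native flanking sequences. This failure is known from qualitative imaging of one Leishmania locus. Its mechanism and frequency are unknown, and the following procedure tests for it in another species.

1. Make an add-back carrying the intact cluster in its original order and spacing, because genes reassembled from separate constructs may not rescue. Match copy number to the single-gene line if possible.
2. Infect bugs in parallel with both add-backs, wild type and the deletion.
3. Dissect hindguts when wild type normally makes the protein. Add a time before the lines diverge if expression begins that early.
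4. Detect the protein by immunofluorescence, which works on scarce cells of mixed stages. Stain cultured add-back cells alongside and use identical settings. Cells incubated in gut homogenate or sugar medium cannot stand in for cells from a bug.
5. Set background with deletion cells from the gut. Identify stages by morphology, independently of the stain, and compare intensity and the proportion of positive cells stage by stage.
6. Accept the construct only if gut-derived cells show protein at the expected stage and location, in amounts comparable to a whole-cluster line that rescues.

Three readings are possible. If the protein is properly expressed and only the cluster rescues, the gene alone is insufficient in this background. If the protein is missing from stages that contain it in controls, the construct is suspect. If the cells never reach the expressing stage, they may have stalled for lack of protein, or they may lack protein because they stalled.

In the last two cases, or if staining is not done, the student should write that the construct did not rescue and that sufficiency remains open. A different construct may help, although unregulated expression from an episome can create misleading phenotypes of its own.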